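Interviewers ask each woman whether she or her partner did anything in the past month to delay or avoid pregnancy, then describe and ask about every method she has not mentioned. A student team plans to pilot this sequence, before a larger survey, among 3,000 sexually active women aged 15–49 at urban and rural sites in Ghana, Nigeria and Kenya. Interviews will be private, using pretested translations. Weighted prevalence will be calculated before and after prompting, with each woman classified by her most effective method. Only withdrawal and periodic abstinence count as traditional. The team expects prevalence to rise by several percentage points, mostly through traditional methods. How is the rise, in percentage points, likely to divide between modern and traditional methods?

The division depends on which methods go unmentioned and how each new report changes a woman's classification.

Withdrawal and periodic abstinence are easily omitted because women may not regard them as contraception, so prompting should uncover both. However, the opening question already asks about anything either partner did, which should capture some of this use. Privacy and pretested translations reduce concealment and misunderstanding, but they do not remove lapses of recall.

Those lapses also affect modern methods. Condoms and emergency pills are used episodically, breastfeeding may not come to mind as lactational amenorrhea, and a woman with an implant or an earlier injection may feel she did nothing in the past month. Under the team's definition, the Standard Days Method can also count as modern. Prompting therefore offers many routes into the modern category and only two into the traditional one.

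Classification then adds an asymmetry. A modern user who adds withdrawal changes neither total, whereas a withdrawal user who adds condoms moves from traditional to modern. The modern rise thus equals newly identified modern users plus these transfers, while the traditional rise equals newly identified traditional-only users minus the transfers.

For illustration, suppose that prompting finds traditional-only use among apparent nonusers amounting to four percentage points, finds three points of modern use, and transfers one point. Modern prevalence then rises by four points and traditional prevalence by three. Traditional use could still show the larger proportional increase if its baseline is lower, but that is a different comparison.

The actual omission rates are unmeasured, and studies differ on how much modern use prompting recovers, so no precise split follows. The most defensible expectation is nevertheless a substantial rise in both categories, with modern methods contributing about half or somewhat more, rather than a mostly traditional gain.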